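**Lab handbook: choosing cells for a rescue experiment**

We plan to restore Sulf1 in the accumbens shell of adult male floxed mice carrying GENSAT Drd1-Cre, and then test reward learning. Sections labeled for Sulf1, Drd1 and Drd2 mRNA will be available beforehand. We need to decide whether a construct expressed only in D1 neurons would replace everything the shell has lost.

Each cell's signal reflects both whether it retains the gene and how strongly it expresses it. In this cross, most shell D2 neurons fall below threshold along with most D1 neurons, for reasons still unsettled.

1. Stain conditional, Cre-negative and germline-null tissue together, three mice each, to define normal signal and background.
2. Score both populations blind, since either may be depleted.
3. If both fall, withhold any D1-only description of the knockout, and design the rescue as a test of restoring just one of two affected populations.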